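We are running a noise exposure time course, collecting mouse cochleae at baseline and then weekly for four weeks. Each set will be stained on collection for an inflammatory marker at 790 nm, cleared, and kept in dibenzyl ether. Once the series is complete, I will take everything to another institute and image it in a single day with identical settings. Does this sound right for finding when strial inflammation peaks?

Your design ties each time point to a different storage time. Baseline ears would spend over a month in dibenzyl ether, and the final ears only days. From one to two weeks onward, that solvent produces growing nonspecific fluorescence in the stria, at 647 nm and particularly 790 nm. You could see a false early peak even with perfectly stable dye, and neither identical settings nor subtraction of nearby background would correct it.

Switch the whole series to ethyl cinnamate, after checking that your marker shows through the extra pigment it leaves. Dehydrate through 20, 40, 60, 80 and 100% ethanol at hourly intervals, then overnight in fresh 100%. Clear in ethyl cinnamate overnight or longer, and store at room temperature away from light. Avoid rocking, which can split the organ of Corti.

Stability there is supported only qualitatively, for several weeks, so include no-primary ears at every collection and plot their strial intensity against storage time. If you must keep dibenzyl ether, make several trips and image each set within its first week.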